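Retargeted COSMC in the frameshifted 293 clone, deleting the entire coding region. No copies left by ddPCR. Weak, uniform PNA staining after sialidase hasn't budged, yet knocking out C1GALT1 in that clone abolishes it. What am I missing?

My best bet is COSMC2, a close COSMC homolog once presumed to be a pseudogene, which appears to act as an inefficient backup chaperone for C1GALT1 (T-synthase) in 293 cells. Deleting the coding region rules out a leaky frameshift allele, while the C1GALT1 knockout says the staining depends on that enzyme. A trace of active enzyme could make enough core 1 for PNA to detect after desialylation. Uniform staining also fits low activity in every cell and argues against contaminating parental cells.

To test it, knock out COSMC2 in your deletion clone, using guides and genotyping primers that distinguish the two genes. Loss of staining implicates COSMC2, and re-expressing it should bring some back. If staining persists, a little T-synthase may be folding without either chaperone.

The C1GALT1 knockout could also have lost staining through a clonal difference, if you subcloned it. Check a freshly edited pool or several independent clones, or put C1GALT1 back, alongside empty vector and a catalytically inactive version. Only the active enzyme should restore weak staining. Keep expression modest, since overexpression could exaggerate the residual activity, and coexpress COSMC in one well as a positive control.

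Stain parental, frameshift, deletion and double knockout cells together, with and without sialidase, and include a 200 mM galactose competition. Use the C1GALT1 knockout as your baseline. Titrate the PNA too, because a saturated parental signal makes the residual fraction look larger than it is.

PNA can't tell you how much core 1 remains. For confirmation independent of lectins, look for sialylated core 1 by mass spectrometry of released O-glycans, or feed peracetylated benzyl-GalNAc and analyse the secreted products, which amplifies weak activity. A T-synthase assay on lysate is useful if positive, but a negative assay or blot could simply be below detection. Growing cells at 30 to 32°C for a day or two is a cheap extra test, since increased staining would fit inefficient folding, with or without COSMC2.

I wouldn't target COSMC again. If you need cells free of core 1, use the C1GALT1 knockout you already have. If you're studying COSMC itself, keep the deletion clone and describe it as COSMC-null with residual C1GALT1-dependent staining.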